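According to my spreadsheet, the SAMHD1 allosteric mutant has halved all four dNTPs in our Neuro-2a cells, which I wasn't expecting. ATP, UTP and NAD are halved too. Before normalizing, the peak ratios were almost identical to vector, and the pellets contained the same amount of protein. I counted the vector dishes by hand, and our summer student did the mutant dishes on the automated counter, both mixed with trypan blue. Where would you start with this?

I'd start with the trypan blue dilution factor in the cell counts. Your peak ratios and protein match, and unrelated metabolites all fall by the same amount, so the halving almost certainly enters during normalization. Mixing 1:1 with trypan blue provides exactly that factor of two.

1. Most likely, the mutant counts were corrected twice. Many automated counters already allow for 1:1 trypan blue, so doubling again in the spreadsheet halves every result per cell. Compare the counter's saved output and dilution setting with the spreadsheet formula, and remove any duplicate correction.
2. Alternatively, your hand counts were never corrected, making the vector pools look twice as large. For a standard haemocytometer, cells per mL should be the mean count per large square multiplied by 10,000 and then by two. Recalculate from your original tallies.
3. If both calculations are right, check the resuspension volumes and whether one count used total cells and the other live cells. The methods may also disagree because of debris or Neuro-2a clumps. Count one well-dispersed suspension both ways, and inspect the counter's image before adjusting its size gates.

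The quickest check is to normalize the existing data to protein, which should bring the mutant back to about the vector level. If you can't reconstruct the counts, report per milligram of protein, with dNTP/ATP ratios as a cross-check. You shouldn't need to repeat the extractions. Next time, use one counting method throughout and record the raw reading and dilution factor in separate columns.

The corrected result will probably be that the mutant leaves dNTP pools unchanged. Before calling it inactive, confirm that it is expressed and that wild-type SAMHD1 lowers dNTPs under the same conditions, since its effect can be modest in dividing cells. Overexpressed allosteric mutants can retain some dNTPase activity, though not in every setting, and that wouldn't halve ATP, UTP and NAD. If you plan to use yours as a null control, check it against a catalytic mutant such as D207N.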